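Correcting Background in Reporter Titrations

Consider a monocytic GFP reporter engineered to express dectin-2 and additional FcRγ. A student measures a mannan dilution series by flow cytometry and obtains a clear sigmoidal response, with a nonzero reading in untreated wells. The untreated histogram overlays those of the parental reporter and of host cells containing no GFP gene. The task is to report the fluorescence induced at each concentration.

Subtract the untreated mean from the mean at each dose, using the same gates and instrument settings throughout. Then plot the differences with their uncertainty across independent cultures. Such a blank would need further investigation if extra adaptor had raised it, because a sensitized lectin can respond to glycans on the cultured cells themselves. Prolonged growth in competing and control sugars would then be appropriate. In this example, however, untreated reporters are no brighter than cells that cannot make GFP. Their reading is autofluorescence, and ordinary subtraction is the correct treatment.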